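How much can be lost before a test notices?

Prostate cancer cells on an androgen receptor blocker gather RNA and protein into granules when stressed. Depleting the receptor slows this assembly. Under harsh chemical stress, however, the delay vanishes, probably because the stimulus is strong enough to make the receptor's help unnecessary.

Ageing mice can lose many of the ear's outer hair cells while the sounds emitted by the ear, a standard measure of those cells, barely weaken. The explanation is unsettled, though the remaining cells may be sufficient.

Both tests can return a normal result from a depleted system.

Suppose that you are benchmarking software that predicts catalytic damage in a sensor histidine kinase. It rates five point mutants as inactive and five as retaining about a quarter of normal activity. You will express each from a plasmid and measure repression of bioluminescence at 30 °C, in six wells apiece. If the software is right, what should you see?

The parts match as follows.

| Case | What is reduced | What can look normal |
|---|---|---|
| Cancer cells | Receptor support | Granules under harsh stress |
| Ear | Hair cell number | Emitted sound |
| Kinase | Autophosphorylation | Repression of light |

Expect the inactive mutants to glow. The partly active ones may be as dark as wild type, although the activity needed for full repression cannot be predicted. Correct predictions could therefore be marked wrong.

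A repressed reporter cannot clear a mutant of a catalytic defect, even with extra wells and a normal Western blot. Benchmark against purified proteins instead. Measure [γ-32P]ATP labelling per protein at several times within wild type's linear range, subtract background, and repeat at least three times. Divide each mutant's slope by wild type's, and compare that ratio with the prediction.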